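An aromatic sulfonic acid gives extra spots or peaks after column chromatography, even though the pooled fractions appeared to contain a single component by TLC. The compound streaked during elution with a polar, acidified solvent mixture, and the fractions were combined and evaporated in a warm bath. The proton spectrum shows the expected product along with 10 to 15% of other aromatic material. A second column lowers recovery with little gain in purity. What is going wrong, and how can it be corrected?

The compound is most likely decomposing during evaporation. Acid concentrates in the warm flask and can cause desulfonation, especially on electron-rich rings, so each column recreates the impurity. Alternatively, streaking may hide a coeluting isomer.

Compare an unevaporated fraction with a warm-evaporated portion by reversed-phase HPLC, running the unsulfonated parent alongside. New peaks after evaporation confirm decomposition, while peaks in both indicate coelution or damage on the silica.

Either way, neutralise the material to its sodium or ammonium salt and purify on C18, washing with water before eluting with increasing methanol. Remove the methanol below 30 °C and freeze-dry. Without C18, recrystallise the sodium salt from aqueous ethanol. If the contaminant is just the parent, washing the aqueous salt with ethyl acetate may rescue this batch.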